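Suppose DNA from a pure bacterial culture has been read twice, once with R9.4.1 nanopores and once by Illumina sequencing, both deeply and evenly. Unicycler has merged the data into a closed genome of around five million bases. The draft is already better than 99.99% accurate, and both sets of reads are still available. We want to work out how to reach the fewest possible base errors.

Begin with how each read carries information. A short read is accurate, but helps only if it is placed correctly, which is doubtful inside long repeats. A nanopore read anchors in unique flanking sequence, but systematically misjudges homopolymer lengths.

Now divide the draft's errors into H that short reads cannot fix and E that they can. If a short-read polisher misses a fraction f of the second kind, then

final errors ≈ H + f × E.

Short-read polishing alone thus stalls at H, usually a few dozen. Long-read polishing with medaka lowers H while pushing E into the thousands. The trade pays whenever the drop in H exceeds f times the rise in E. With a thorough finisher, f is tiny and only a handful of errors remain. This mechanism is plausible rather than proven, but it leads to a clear procedure.

1. Start from the Unicycler draft. Four Racon rounds at this stage are optional and gain very little.
2. Run medaka once with the model that corresponds to the basecaller. Do not stop here or follow it with Racon.
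3. Run NextPolish with the short reads. One round often suffices, and four is the thorough choice. Four POLCA rounds do about as well, whereas Pilon and ntEdit leave too much of the damage. Polypolish after NextPolish adds nothing.
4. If only substitutions matter, expect less gain and consider finishing with Polypolish or POLCA instead.
5. Compare finished assemblies made with and without medaka. Given a HiFi reference, mask regions with depth below 40, mapping quality below 40, or a second allele at least 40% as abundant as the first. Align with MUMmer, count substitutions and indels separately, and multiply each by assembly length divided by aligned length. Otherwise, inspect disagreements using both read sets.

Differences of a few errors are inconclusive. Sparse Illumina coverage increases f and can erase the advantage, and the result is not assured across species, R10 reads or newer software.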